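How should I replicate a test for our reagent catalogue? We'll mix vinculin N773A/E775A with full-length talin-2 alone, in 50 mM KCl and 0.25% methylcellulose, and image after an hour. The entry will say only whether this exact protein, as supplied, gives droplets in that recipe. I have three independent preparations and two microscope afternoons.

A single disruption scored by its end result can mislead, since another mechanism may cover for it. In fly neurons that have nearly stopped spiking, for instance, axonal calcium can look normal, probably through slower voltage changes.

Here, vinculin's remaining head–tail contact should keep it shut. That would fool someone asking whether opening vinculin promotes condensation. Your entry asks only what this reagent does, however, and any effect of the remaining contact is part of the true answer.

Replicate as usual, testing all three preparations on both afternoons and treating the preparation as your independent unit. Expect essentially no droplets. Condensing talin-2 unaided takes both contacts disrupted, with K944Q/R945Q/K1061Q added in full-length vinculin, but describing your existing mutant needs no new construct. Record its result with the buffer, concentrations and incubation time.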